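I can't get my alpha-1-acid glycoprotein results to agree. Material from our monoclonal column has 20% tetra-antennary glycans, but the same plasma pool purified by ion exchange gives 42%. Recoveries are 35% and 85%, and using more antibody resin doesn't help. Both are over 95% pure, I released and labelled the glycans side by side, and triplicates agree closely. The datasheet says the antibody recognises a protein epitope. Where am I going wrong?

You probably aren't doing anything wrong at the bench. Most likely the antibody selects a subset of AGP glycoforms, so the eluate can be pure and properly folded without representing the pool. A protein epitope can still be shielded by bulky neighbouring glycans, and AGP has five N-glycans on a small polypeptide. Low recovery that doesn't improve with more resin fits selection rather than overloading. The antibody could also prefer ORM1 or ORM2, whose glycosylation differs.

The next possibility is that highly branched forms bind but fail to elute. Ion exchange can be biased too, since it favours highly sialylated forms, but at 85% recovery it has much less room to mislead. Even if the missing 15% had no tetra-antennary glycans, the pool would still contain about 36%.

The quickest test is to run your ion-exchange material over the antibody column. Measure AGP and profile the glycans in the load, flow-through and eluate, quantifying by A280 rather than with that monoclonal. If 35% is recovered at 20% tetra-antennary, the remainder should be about 54%. Finding that in the flow-through confirms selective binding, especially if it flows through again on fresh resin. Peptide mapping will show whether ORM variants contribute. Because a column selects whole molecules, glycans far from the epitope may shift too. Whether they do in AGP is uncertain, so include glycopeptides from all five sites in that mapping.

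If much of the AGP appears in neither fraction, boil a little resin in SDS sample buffer and blot with a polyclonal. Retained AGP calls for stronger elution, such as 3 M MgCl2, provided the antibody tolerates it.

Also check whether you assign branching by charge or retention time alone. Acid elution can remove some sialic acid if fractions sit warm or unneutralised, shifting peaks without changing branching. Collect into Tris, and compare both preparations after sialidase treatment. If the gap vanishes, peak assignment was the problem.

For now, use the ion-exchange result and report its recovery alongside it, pooling the whole AGP peak in future runs because glycoforms separate across it. If you need affinity capture for throughput, try a polyclonal column and validate it against that preparation.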